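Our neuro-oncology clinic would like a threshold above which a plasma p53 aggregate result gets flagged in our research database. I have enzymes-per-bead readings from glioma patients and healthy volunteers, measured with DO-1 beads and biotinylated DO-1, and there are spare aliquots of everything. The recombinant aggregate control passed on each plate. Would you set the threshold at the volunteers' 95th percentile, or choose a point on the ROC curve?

Your beads light up whenever captured p53 offers a second DO-1 site. Ordinary dimers and tetramers can do that, and probably account for this format's high readings in healthy people. Either threshold would therefore discriminate poorly.

Thaw at least ten patient and ten identically collected volunteer aliquots. Keeping DO-1 capture, test your detector against PAb240, which recognises unfolded p53. Adopt the one that distinguishes patients and leaves volunteers close to blank, however faint its recombinant signal. Then remeasure everyone, choose the ROC point with the specificity you need, and validate it in independent samples.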